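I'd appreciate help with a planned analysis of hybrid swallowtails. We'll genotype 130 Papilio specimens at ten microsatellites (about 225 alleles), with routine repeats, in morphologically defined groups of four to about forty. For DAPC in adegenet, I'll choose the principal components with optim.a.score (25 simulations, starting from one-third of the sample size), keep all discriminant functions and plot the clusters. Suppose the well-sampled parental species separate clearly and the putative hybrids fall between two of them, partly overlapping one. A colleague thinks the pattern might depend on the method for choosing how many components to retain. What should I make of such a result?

You can take it as good evidence that the parental species are distinct and that the putative hybrids are genetically intermediate, with greater affinity to the species they overlap. That is what mixed ancestry would produce, and the method of choosing components is unlikely to change it.

Your colleague's concern would matter if you kept so many components that DAPC could separate even arbitrary groups. The a-score guards against this by comparing reassignment success for real and randomised groups, and you are starting from only about 43 components for 130 specimens. Strong differences between well-sampled species sit in the leading components, so any sensible cutoff retains them. Overfitting also tends to pull labelled groups apart, which would hardly explain your overlap. A different cutoff would mainly alter cluster tightness and the placement of groups with only four or so specimens.

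Report the number retained, the variance explained and the reassignment rates. Describe the pattern as consistent with hybrid origin, with the overlap suggesting backcrossing or a larger contribution from that parent.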